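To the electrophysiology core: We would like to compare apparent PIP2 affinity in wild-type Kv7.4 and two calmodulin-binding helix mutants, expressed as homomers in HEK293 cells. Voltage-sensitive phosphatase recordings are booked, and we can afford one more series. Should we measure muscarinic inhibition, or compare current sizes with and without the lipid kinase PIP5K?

Your first option shares its principle with the series already booked. A confirmation cannot expose an error to which it is equally prone. Sequencing a PCR band, for example, seems to confirm that a bacterium carries a gene, yet a trace of stray DNA satisfies both tests.

For you, the common weakness is reading resistance to lipid loss as strong binding. Certain Kv7 heteromers with helix mutations withstand phosphatase and receptor alike despite apparently requiring extra PIP2, perhaps through sluggish exchange. We can only suspect this in Kv7.4, but it would invert your ranking.

Please book the PIP5K series, which should reveal such a reversal. Keep channel DNA constant and include a surface expression check. We will record absolute current density at a saturating voltage and divide the mean with kinase by the mean without. Wild-type Kv7.4 must supply the baseline, since this ratio varies with subunit composition. Low basal current, a larger ratio and full rescue would support lower apparent affinity. We will report the phosphatase decay and recovery only as kinetic measurements.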